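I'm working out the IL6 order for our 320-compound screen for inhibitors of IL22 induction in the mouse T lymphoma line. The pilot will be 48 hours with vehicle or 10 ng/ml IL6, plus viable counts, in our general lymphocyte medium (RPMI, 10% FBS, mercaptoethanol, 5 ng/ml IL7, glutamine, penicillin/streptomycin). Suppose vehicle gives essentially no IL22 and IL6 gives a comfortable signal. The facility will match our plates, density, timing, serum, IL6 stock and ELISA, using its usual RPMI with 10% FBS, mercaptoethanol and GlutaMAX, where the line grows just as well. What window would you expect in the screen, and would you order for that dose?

The two media differ in the glutamine source, the antibiotics and 5 ng/ml IL7. Glutamine versus GlutaMAX is unlikely to matter much over 48 hours in cells that grow equally well with either, and I wouldn't expect penicillin and streptomycin to determine an IL22 response. Serum, density, IL6 potency and ELISA sensitivity could all move the window, but those are being matched.

IL7 is harder to dismiss, because it is a signal that a T lymphoma line may well respond to. With it in every well, the pilot really compares IL7 alone against IL7 plus IL6, whereas the screen would compare no added cytokine against IL6 alone. A silent vehicle well tells me that IL7 is insufficient to induce IL22. It doesn't tell me that IL6 is sufficient. IL6 acts largely through STAT3, while IL7 supplies STAT5 and PI3K activity, and the induction could depend on both inputs. Equal growth in the facility's medium doesn't settle this, and neither will viable counts, since a transformed line can proliferate without a cytokine that still shapes what it secretes.

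So I would expect the baseline to stay low, but I can't predict the stimulated signal from this pilot. It could be unchanged if the line ignores IL7, larger if IL7 restrains the response, or close to nothing if the two cooperate. That last possibility is only a risk, but it would leave 320 compounds with no induction to inhibit, and more IL6 would not necessarily rescue it.

Since the pilot hasn't been run, finding out costs a few wells. I would run it in the facility's medium, with vehicle and 10 ng/ml IL6, each with and without IL7, using cells already passaged without IL7. If IL6 alone gives a comfortable window, I would take that as the screen estimate and order for 10 ng/ml. If the window needs IL7, I would order both and have the facility include IL7 at 5 ng/ml throughout, accepting that hits could act on either pathway. The bulk order should wait for that plate.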